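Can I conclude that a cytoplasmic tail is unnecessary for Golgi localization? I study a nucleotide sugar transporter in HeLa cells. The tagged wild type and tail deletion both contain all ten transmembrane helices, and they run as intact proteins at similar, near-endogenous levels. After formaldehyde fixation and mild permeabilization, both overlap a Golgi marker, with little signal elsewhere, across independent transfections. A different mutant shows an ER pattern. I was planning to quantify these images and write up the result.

Rejecting these images just because the cells were fixed would be a mistake and would cost you an unnecessary experiment. That concern arises mainly with proteins that cycle between cytosol and membranes. Their soluble pool can wash out, making weak targeting look normal even beside dispersed mutants, and processing can also dislodge their bound pool. For them, you need the organelle's share of fluorescence in live cells before judging a domain.

Both of your constructs have ten transmembrane helices, so they have no soluble pool to lose. A mistargeted transporter would sit in another membrane, such as the ER or plasma membrane, where your preparation should still reveal it.

Go ahead with the fixed images. Define the Golgi from the marker channel, subtract background, and divide the summed tag signal there by the whole-cell sum. Apply one rule to roughly 20–30 unsaturated cells per construct across your transfections. If the values agree, report that the tail is dispensable for steady-state Golgi localization under these conditions. Transport activity needs its own assay.

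Experience with fixation varies between labs, so confirm in your existing marker images that Golgi structure is well preserved.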